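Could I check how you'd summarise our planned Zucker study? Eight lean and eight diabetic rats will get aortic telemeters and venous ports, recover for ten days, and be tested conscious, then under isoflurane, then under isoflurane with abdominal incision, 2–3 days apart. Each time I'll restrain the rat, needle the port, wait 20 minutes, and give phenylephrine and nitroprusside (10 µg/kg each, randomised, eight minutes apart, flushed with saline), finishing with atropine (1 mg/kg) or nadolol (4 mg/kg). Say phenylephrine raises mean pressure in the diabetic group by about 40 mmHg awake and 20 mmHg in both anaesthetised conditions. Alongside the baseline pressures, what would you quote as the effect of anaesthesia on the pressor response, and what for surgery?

Each rat meets these conditions in the same order, so I first wondered what it carries from one session to the next. Phenylephrine and nitroprusside act for only a few minutes, and single boluses are unlikely to leave receptors desensitised. Atropine or nadolol arrives after that day's pressor measurement, and with half-lives of roughly hours or less in rats, little should remain 2–3 days later. Residual blockade would also tend to enlarge the pressure rise by weakening reflex buffering, so it is a poor explanation for a halving.

The awake rat has also just been restrained and needled. Its catecholamine surge should largely subside within your 20 minutes, which you can confirm from settled pressure and heart rate traces. Lingering arousal, or habituation in later sessions, is unlikely to account for 20 mmHg. Under isoflurane, the rat receives phenylephrine with relaxed, less responsive vessels, which is part of the effect you want to measure. Incision may then raise its baseline pressure without altering the response to the bolus, so measure each rise from the pressure immediately before injection.

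Alongside those baselines, I would report that isoflurane reduced the diabetic rats' pressor response by about 20 mmHg, or 50% (from 40 to 20 mmHg), and that surgery produced no detectable further change, about 0 mmHg relative to isoflurane alone. Give each as a paired difference with its confidence interval, and describe the second as the effect of incision under isoflurane.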